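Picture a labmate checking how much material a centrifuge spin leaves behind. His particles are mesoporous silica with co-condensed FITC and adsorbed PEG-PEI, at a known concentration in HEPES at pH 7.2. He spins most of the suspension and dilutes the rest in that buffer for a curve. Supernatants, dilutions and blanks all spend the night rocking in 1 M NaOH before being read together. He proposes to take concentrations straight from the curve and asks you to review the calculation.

Fluorescence gives concentration when samples and standards emit the same amount of light per unit of material. That condition fails when PEG-PEI-coated FITC-silica is read against bare particles in HEPES at pH 7.2. The coated material is around 5 to 20 times less bright there, so its concentration comes out far too low.

Here, the curve comes from the very suspension that goes into the centrifuge. Standards and supernatants share the coating, the buffer and the overnight treatment. Whatever the coating does to brightness is already included in the slope, regardless of how it happens. Multiplying by a dimming factor would introduce an error, and a comparison with bare silica would add nothing to this calculation.

His approach is right as it stands. He should subtract the blank from the supernatant signal, divide by the slope, and multiply by the supernatant volume. He can then divide that mass by the mass he put into the tube and report the fraction left behind.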